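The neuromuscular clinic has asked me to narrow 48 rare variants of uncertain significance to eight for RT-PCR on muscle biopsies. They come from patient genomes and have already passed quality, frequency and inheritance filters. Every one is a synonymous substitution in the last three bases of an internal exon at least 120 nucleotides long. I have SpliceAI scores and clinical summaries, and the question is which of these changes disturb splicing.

Before trusting the scores, I should ask whether this set includes a class they tend to undercall. The one I have in mind is branchpoint disruption, usually a few dozen nucleotides into the intron before an acceptor. With candidates there, I'd select by branchpoint maps regardless of score and look for new acceptor dinucleotides between the branchpoint and the exon.

These variants, though, are all exonic and right beside the donor. Nearly a whole exon separates each from the preceding acceptor, so none touches its branchpoint or the stretch that follows it. A separate search would have nothing to select, and there is no reason to hold assays back for it.

The plausible mechanism is a weakened donor, which is well within what SpliceAI predicts. I'll rank by its scores, inspect the predicted donor losses and nearby gains, and choose eight with the best combination of score and clinical fit. Primers in the flanking exons will let me compare skipping and alternative donor use with control muscle.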